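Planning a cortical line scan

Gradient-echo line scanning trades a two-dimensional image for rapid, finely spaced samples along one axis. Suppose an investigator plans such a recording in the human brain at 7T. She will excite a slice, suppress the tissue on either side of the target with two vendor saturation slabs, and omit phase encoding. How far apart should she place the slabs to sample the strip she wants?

The resulting line is wider than the nominal gap, by an amount that varies between set-ups, so the planning display cannot supply its width. Phase-encoded images taken with and without saturation reveal the full width at half maximum, outside leakage and surviving centre signal. Bringing the slabs together narrows the line at the expense of its own signal, and lines near 4 mm are therefore made with four custom bands. For ordinary widths, she should measure at or slightly above her intended positive gap and step down to the required width, entering overlap only while sufficient centre signal remains.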